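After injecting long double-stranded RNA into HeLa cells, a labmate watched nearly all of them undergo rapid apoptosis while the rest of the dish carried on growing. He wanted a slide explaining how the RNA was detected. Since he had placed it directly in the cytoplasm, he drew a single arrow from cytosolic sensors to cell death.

Such rapid death arises when two signals meet within one cell. PKR stops translation, depleting the caspase 8 inhibitor cFLIP, which lets normally harmless endosomal TRIF signalling kill. Neither injection nor thriving bystanders rules this out.

Before drawing arrows, he should follow injected wild-type, PKR-null, TRIF-null and doubly deficient cells across hours 3 to 24, and repeat the injections with endosomal acidification blocked. He should also trigger each pathway separately and simultaneously, because separate tests understate the endosomal share. Joint survival below the product of the single surviving fractions suggests cooperation.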